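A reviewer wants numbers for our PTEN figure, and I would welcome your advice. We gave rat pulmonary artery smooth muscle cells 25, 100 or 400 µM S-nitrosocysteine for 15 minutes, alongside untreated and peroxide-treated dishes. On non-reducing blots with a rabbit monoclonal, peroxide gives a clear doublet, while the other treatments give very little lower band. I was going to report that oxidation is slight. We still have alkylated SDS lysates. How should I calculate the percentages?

A band's intensity reflects both how much protein is present and how well the antibody binds it. Peroxide creates a fast-running PTEN disulfide that your antibody evidently recognizes. S-nitrosocysteine can create a form that is detected poorly, so its main trace is a weaker reduced band. Dividing the lower band by both bands leaves that protein uncounted. Please hold off on the word "slight" until you have done the following.

First, clean the excess alkylator out of every lysate, untreated included. Set up three tubes from each, containing vehicle, 20 mM ascorbate or 20 mM DTT, and keep them dark at 25°C for 30 minutes. End the reactions with non-reducing sample buffer containing 100 mM maleimide, then run equal portions on a single gel.

Next comes the decisive part. Measure only the reduced band, and correct it with the lane's total-protein stain. Correcting with the PTEN sum would cancel much of the effect. With R as the corrected vehicle value, give the reviewer **percent loss of reduced PTEN = 100 × (1 − R_dose/R_untreated)**.

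Then examine the corrected DTT value, T. It should be the same from zero to 400 µM. A decline could mean detached cells, degradation, irreversible oxidation or unfinished reduction. With full recovery, 100 × (1 − R/T) also estimates the reversibly oxidized percentage, including what was there at rest. A PTEN sum that drops and then rebounds with DTT demonstrates missed protein. If the resolved bands always add up to T, the conventional ratio is fine.

Finally, read the ascorbate lanes, having tested that reagent on a known S-nitrosothiol. Recovery there suggests S-nitrosation, while recovery only with DTT points to a disulfide.

Word your reply cautiously. A masked epitope is the probable explanation, but it rests on one antibody in one cell type, without mapped cysteines or calibration to absolute occupancy.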